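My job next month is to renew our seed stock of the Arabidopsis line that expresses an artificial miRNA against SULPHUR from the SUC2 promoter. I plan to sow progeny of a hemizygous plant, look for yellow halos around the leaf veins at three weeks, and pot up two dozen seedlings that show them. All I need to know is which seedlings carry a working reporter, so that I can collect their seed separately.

Is there any reason to distrust halos here? They can mislead when someone takes them as proof of normal cell-to-cell movement. The pectin mutants *pmr5* and *pmr6* still show clear, if smaller, halos in leaves where movement is substantially impaired. If I were hunting for such mutants, I would express the artificial miRNA from the epidermal ATML1 promoter and look for blades that partly regreen.

But I am only asking whether the reporter is present and active. A seedling with the characteristic vein bleaching has inherited the construct and is silencing SULPHUR with it. That holds whether the RNA travels a long way or a short way, and I will draw no conclusion about its travel. Another promoter or a dye assay would add nothing to this choice.

I will sow some wild type alongside for colour comparison and remember that the bleached seedlings will include both hemizygotes and homozygotes, which their progeny will tell apart. I'll pick two dozen with clear halos and bag them individually, as planned.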